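A short RNA sequence that splices just like a published neutral insert is easily written off as inactive. Yet the "neutral" insert can carry an overlooked motif that suppresses a splice site. Measured against it, a real suppressor appears to do nothing.

Drug testing has a similar trap. A mixture of DMSO and polyethylene glycol, used to deliver drugs to infected mice, can itself reduce bacterial growth and inflammation, so the drug's advantage over solvent alone shrinks. In both cases, the reference does some of what the treatment is meant to do.

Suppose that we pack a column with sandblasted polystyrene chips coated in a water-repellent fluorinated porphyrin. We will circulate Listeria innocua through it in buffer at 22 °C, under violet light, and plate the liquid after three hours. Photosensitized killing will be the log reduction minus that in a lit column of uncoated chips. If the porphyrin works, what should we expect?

The only reference is a material that may have its own means of lowering the count. Whatever such a reference achieves is deducted from the treatment's score. Here the uncoated chips correspond to the insert or the solvent, and trapping cells would be their hidden activity. The insert is the closer match, because solvent is present in both groups of mice, whereas coating covers the polystyrene. We should suspect an underestimate.

One might expect a water-repellent film to trap even more cells. However, a fluorinated phthalocyanine coating can almost abolish the loss of E. coli on rough acrylic, probably by reducing adhesion. Subtracting the bare loss then removes a background that the coated column lacks.

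That evidence is narrow, so test these materials directly. Run coated and bare chips, lit and dark, in triplicate. Take the lit-minus-dark log reduction for each surface, and subtract the bare difference from the coated one. If the suspicion is right, the dark coated column should lose fewer cells than the dark bare one.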